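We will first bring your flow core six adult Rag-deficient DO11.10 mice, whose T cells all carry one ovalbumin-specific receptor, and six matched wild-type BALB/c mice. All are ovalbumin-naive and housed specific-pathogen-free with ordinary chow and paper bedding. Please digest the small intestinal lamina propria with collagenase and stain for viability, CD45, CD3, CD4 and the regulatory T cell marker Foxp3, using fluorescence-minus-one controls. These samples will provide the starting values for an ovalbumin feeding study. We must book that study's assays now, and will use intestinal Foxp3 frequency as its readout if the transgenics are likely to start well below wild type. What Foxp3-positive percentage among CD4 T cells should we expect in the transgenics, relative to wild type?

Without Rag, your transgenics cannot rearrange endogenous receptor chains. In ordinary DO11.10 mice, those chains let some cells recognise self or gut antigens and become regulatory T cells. Yours lack that route, so the thymus should produce essentially none. You are sampling the intestine, however, where TGF-beta and retinoic acid favour conversion. Could something in ordinary chow or the flora engage this receptor well enough? Receptors do cross-react, but nothing in your description tells me whether this one will.

Here deduction has to give way to what has been found experimentally in these animals. Their intestinal Foxp3 percentage can be high with no ovalbumin exposure, sometimes above wild type, while the spleen looks nearly negative. This background depends partly on diet, although the stimulus remains unidentified. Support for it is limited, and not every laboratory sees the same thing.

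You therefore cannot count on a low start. Wild type should be roughly 10 to 30 percent, and your transgenics could be as high or higher, which I regard as a real risk rather than a certainty. Hold the booking until the twelve baseline samples are read, and make sure those mice eat the chow intended for the feeding study.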